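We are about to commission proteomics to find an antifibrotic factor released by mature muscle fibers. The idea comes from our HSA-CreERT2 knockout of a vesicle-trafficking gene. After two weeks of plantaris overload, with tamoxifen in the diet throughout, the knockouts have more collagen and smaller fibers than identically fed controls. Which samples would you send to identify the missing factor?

A protein list from these mice could blame mature fibers for scarring caused by faulty progenitors. HSA-CreERT2 is safely fiber-restricted only with satellite cells dormant. Feeding tamoxifen under load may also knock out your gene in their differentiating daughters, probably while still unfused, and poor fusion can produce both excess collagen and smaller fibers.

First rebuild the cohort. Dose on five consecutive days, wait two weeks, then operate and keep the diet drug-free. Verify the knockout in unoperated muscle. This concern rests on sparse evidence that not every lab reproduces, so genotype sorted myogenic cells, including those differentiating, between days 3 and 7. Extend the wait if tamoxifen-dependent recombination appears.

Next, map returning transcript within fibers by in situ hybridization. Estimate the proportion of undeleted myonuclei as 1 − initial deletion efficiency × (sham/overloaded nuclei per fiber).

If fibrosis persists with progenitors spared, submit fiber-conditioned medium from sham and overloaded muscles of both genotypes. If it disappears, postpone the order. Either progenitors caused it or incoming nuclei rescued the fibers, and a Pax7-CreERT2 cross will help distinguish these explanations.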